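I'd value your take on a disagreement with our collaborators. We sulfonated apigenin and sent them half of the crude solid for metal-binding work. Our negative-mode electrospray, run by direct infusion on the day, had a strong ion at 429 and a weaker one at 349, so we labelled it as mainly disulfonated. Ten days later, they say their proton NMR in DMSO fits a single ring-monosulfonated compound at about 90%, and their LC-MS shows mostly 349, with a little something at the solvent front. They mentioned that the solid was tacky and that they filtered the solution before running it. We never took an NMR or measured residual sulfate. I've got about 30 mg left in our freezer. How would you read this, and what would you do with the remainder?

You may both be right. Their sample is now mainly the ring monosulfonic acid, but it could have changed since your spectrum. That said, infusion intensities don't measure composition, and 429 only shows apigenin plus two SO3 units, without saying where they are attached.

My first guess is that the crude lost its second SO3 on standing, since the tackiness suggests residual sulfuric acid and water. Ring sulfonation is reversible, and a hydroxyl-rich arene such as emodin can shed its extra sulfonic groups within hours at room temperature, leaving one stable monosulfonic acid. Apigenin may do the same, though that needs checking, as a sulfate ester of the mono would also hydrolyse. Next, it may have been mostly mono all along, with 429 exaggerated by ionisation differences or formed in the source from the acid. The last possibility is that they lost a real disulfonic acid on the filter or at the solvent front. Early elution wouldn't explain the NMR, though, so ask whether the NMR solution was filtered and whether any yellow residue remained.

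Let your vial warm before opening, then dissolve about 5 mg in DMSO-d6 with a weighed amount of dimethyl sulfone. Run it promptly without filtering. Loss of either H-6 or H-8 indicates one sulfonic group on that ring, and loss of both indicates two. A sulfate ester keeps the mono's proton count but shifts the neighbouring signals. The standard also tells you how much of the solid is actually flavone. Finding only mono won't settle what you first had, since your half may have changed too.

Use another milligram for LC-MS from a nearly fully aqueous start, comparing a fresh solution in ammonium acetate with one kept overnight in dilute acid. A separate 429 peak that converts to 349 could be either the ester or a labile disulfonic acid, so let the NMR decide, while one that survives supports a true disulfonic acid. If 429 appears only on infusion, suspect an artefact. Check 214 too, for the doubly charged ion.

To keep any disulfonate, neutralise the remainder cold straight away. If you want the mono, try stirring it unneutralised in acetonitrile/hexane at room temperature, checking at one and three hours and watching for apigenin. Then desalt on C18, keeping the early fractions, and freeze-dry it. Relabel the batch provisionally as crude monosulfonate, and ask them to desalt and assay theirs before any metal-binding work, since leftover acid will distort both pH and apparent stoichiometry.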